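High hydrogenase activity might persuade you that purified formate hydrogenlyase, a bacterial enzyme complex, is complete. After oxygen-free purification under some hydrogen, however, its loosely held FdhF subunit is almost gone. Hydrogen possibly weakens the contact.

Macrophages harvested by prolonged warm digestion also look serviceable, yet stain less for the surface protein CD11b, which the enzymes probably clip. Either preparation can suggest a natural shortage that handling created.

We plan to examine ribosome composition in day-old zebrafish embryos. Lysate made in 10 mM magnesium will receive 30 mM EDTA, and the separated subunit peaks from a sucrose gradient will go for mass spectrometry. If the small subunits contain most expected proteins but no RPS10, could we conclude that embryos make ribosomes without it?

This inventory follows a dismantling step, and sturdy components surviving such a step cannot vouch for delicate ones. EDTA matches the purification or digestion, and the other proteins offer the same false comfort as the enzyme's activity. We could announce a specialised ribosome of our own making.

Human RPS10 appears to leave the small subunit wholly at this dose, ending up atop the gradient, and RPLP0 partly leaves the large one. Zebrafish need their own check:

1. Run matched untreated lysate, and keep all fractions from both gradients.
2. Locate subunits by intact 18S and 28S rRNA.
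3. Measure RPS10 throughout. If it accompanies untreated ribosomes but moves to light fractions lacking 18S after EDTA, report release.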